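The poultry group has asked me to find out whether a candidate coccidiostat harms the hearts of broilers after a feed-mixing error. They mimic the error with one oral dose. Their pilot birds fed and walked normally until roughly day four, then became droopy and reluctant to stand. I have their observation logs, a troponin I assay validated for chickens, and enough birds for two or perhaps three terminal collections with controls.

Blood troponin reflects leakage from heart cells balanced against clearance. It can therefore be normal just after dosing, high in healthy-looking birds, and normal again in sick birds whose hearts remain damaged. Waiting for drooping could cost me the signal.

I will collect at about 24 and 48 hours, adding 6–8 hours if numbers stretch. If the logs show signs near 24 hours, that collection moves earlier. Sick-bird samples come last.

Laboratories disagree on whether troponin fades after 36 hours or persists at 48, and these timings come from injected mammals. To check them, I will seek birds for 2, 6, 12, 24, 36, 48 and 72 hours, respecting humane endpoints.

Treated birds and time-matched vehicle controls will all be bled from the jugular. Troponin will outrank any markers shared with skeletal muscle. Because routine histology may miss the injury, I will keep glutaraldehyde-fixed heart for electron microscopy, including from birds culled for illness. Any negative conclusion will cover only my collection times.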